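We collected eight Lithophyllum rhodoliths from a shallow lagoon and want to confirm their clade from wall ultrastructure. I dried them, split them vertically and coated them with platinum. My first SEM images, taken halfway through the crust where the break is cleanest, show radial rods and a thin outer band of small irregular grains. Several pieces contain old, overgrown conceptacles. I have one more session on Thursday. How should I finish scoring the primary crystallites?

Calling these specimens granular now could put them in the wrong clade. Halfway through the crust you are probably in perithallus, whose primary crystallites often appear as grains or tattered rhomboids even when the same plant has neat plates in its hypothallus. Spend Thursday finding that tissue.

1. Scan each break at low power for the cells that grew directly on the nodule's core. Do not reject this primary hypothallus because of its age.
2. If it is eroded or absent, go to your overgrown conceptacles. Cells lying flat across a roof, close to the pore canal, form a secondary hypothallus and may be your best target.
3. Zoom in on the junctions between neighbouring filaments. Skip the cross walls within a filament, which have hardly any primary calcification.
4. Read only the outermost layer, where crystallites parallel the cell membrane. Note the radial secondary rods separately, and ignore the granular coating inside the lumen.
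5. Find patches facing you and look for thin, crowded rhomboids about 0.3–0.4 µm wide, sometimes several deep. Apparent rods running around the cell may be plates on edge.
6. Repeat in several cells, label each score by tissue, and compare rhodoliths only within a tissue. Your existing grainy images would not conflict with hypothallial rhomboids.
7. If a piece offers no hypothallus, examine the side walls of its epithallial and meristem cells. These only occasionally show good plates, so report grains alone as undetermined.

Rhomboidal plates together with your radial rods would support Lithophylloideae. Naming species will take DNA or further characters.

This advice comes from sparse, qualitative observations, and other laboratories have had varying success with it. Check it by putting a sequenced Lithophyllum through the same steps. In your report, explain that published clade schemes use epithallial and meristem walls, and that hypothallial rhomboids have not been shown to be exclusive to this subfamily.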